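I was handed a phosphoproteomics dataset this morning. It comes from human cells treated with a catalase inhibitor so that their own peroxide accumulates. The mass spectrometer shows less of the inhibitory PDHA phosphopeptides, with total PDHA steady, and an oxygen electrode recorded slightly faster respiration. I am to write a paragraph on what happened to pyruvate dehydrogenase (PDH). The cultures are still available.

I am tempted to write "activated," but with peroxide building up, activity has probably fallen. Reversible oxidation of three cysteines on DLAT, the E2 subunit, can override dephosphorylation, and my phosphopeptides say nothing about that. The electrode cannot settle it either, since glutamine could fuel the extra respiration.

What I need most is a direct activity assay. I will isolate mitochondria from treated and control cells with phosphatase inhibitors and compare rates per milligram of protein. First I must check our buffers, because a reductant could undo the inhibition.

Alongside, I will block free thiols with N-ethylmaleimide, reduce with DTT and tag with PEG-maleimide, cleaning up between steps. More DTT-dependent shifted DLAT on a blot would indicate oxidation. I will also repeat the electrode run with glutaminase blocked.

Findings differ between labs, so I need these checks in our own cells. For now, my draft reads: "Catalase inhibition lowered inhibitory PDHA phosphorylation. PDH activity was not measured and may have fallen through DLAT oxidation."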